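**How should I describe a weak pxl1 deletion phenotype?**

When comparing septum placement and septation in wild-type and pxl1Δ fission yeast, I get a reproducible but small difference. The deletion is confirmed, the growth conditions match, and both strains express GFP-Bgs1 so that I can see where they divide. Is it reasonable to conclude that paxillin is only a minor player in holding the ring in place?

Your data support saying that Pxl1 contributes, and that the effect measured in a GFP-Bgs1 background is probably an underestimate. That fusion partly corrects the mutant's ring sliding and septation defects. Having it in the control does not compensate, because normal septa are central already. Bgs1 makes the primary septum, whose appearance coincides with the end of sliding, so a more stable or active enzyme might offset poor anchoring, though this is unproven.

To get the effect size, add wild-type and pxl1Δ strains with untagged Bgs1, and stain all four with Calcofluor White. Percent offset is 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearest tip. Compare the fractions above 10%, expecting around a third in the untagged mutant and almost none in wild type. Score multiseptated cells separately.

Report the untagged difference as your main result. Then subtract it from the tagged difference, with a confidence interval across replicates. A negative answer indicates suppression, which is worth checking because the evidence rests on a single construct.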